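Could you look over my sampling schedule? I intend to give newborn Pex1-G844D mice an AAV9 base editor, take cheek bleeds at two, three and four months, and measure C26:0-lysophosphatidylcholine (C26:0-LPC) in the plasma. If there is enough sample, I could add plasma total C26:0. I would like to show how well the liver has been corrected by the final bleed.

Collect the liver at the final visit and measure total C26:0 in the tissue. By four months it is close to normal in mice treated like yours. Your two blood tests would largely hide that success, because plasma total C26:0 declines only mildly and C26:0-LPC shows roughly no decline. The LPC remains elevated even within the liver, for reasons that have yet to be worked out.

From the same liver, determine the percentage of corrected alleles, expecting about half, and cut frozen sections for fat staining. Add phytanic acid to both the tissue assays and your bleeds, since it normalizes in both places. Raise vehicle-injected mutants and wild types alongside the treated mice, on identical feed, and sample them at the same ages.

Keep C26:0-LPC in your figures, but do not read a flat line as a call for more vector. If the liver is edited and its staining, total C26:0 and phytanic acid approach wild type, conclude that you have rescued it at four months.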